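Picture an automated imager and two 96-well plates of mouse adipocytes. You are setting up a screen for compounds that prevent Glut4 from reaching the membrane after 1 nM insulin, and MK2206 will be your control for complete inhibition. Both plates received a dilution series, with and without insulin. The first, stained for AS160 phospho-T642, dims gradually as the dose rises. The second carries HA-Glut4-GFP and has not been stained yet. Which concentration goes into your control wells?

Many of you would choose the darkest well, and you would probably overdose. Glut4 can stop responding while that phosphorylation stain still glows, so leftover signal is no evidence of leftover movement.

Stain the second plate for HA without permeabilizing it. Find the smallest dose at which insulin no longer lifts HA/GFP above drug alone, within a tolerance you set in advance. Then show that Akt2-W80A, which resists the drug, brings the response back at that dose. Not every laboratory sees this mismatch, so compare the two curves yourselves.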